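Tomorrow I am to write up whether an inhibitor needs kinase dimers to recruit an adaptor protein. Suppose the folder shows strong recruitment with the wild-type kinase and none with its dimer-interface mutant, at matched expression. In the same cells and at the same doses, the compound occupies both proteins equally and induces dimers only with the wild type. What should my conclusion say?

Data like these come from disrupting the surface through which a kinase pairs up, then asking whether the drug's effect disappears along with the pairing. I can read the comparison that way as long as the drug still engages the mutant and the mutant really stops dimerizing.

The reasoning breaks down when the interface change also weakens drug binding, so that a dose which fills the wild type leaves the mutant partly empty. It also breaks down when the drug goes on dimerizing the mutant.

Neither applies to this folder. Occupancy is equal in the very cells and at the very doses used for recruitment, so the missing response cannot be put down to less bound compound. Drug-induced dimers appear only with the wild type, so the mutation is doing its intended job. I have no further experiment to request.

I'll put recruitment, occupancy and dimerization in one figure and write: "The interface mutation abolished inhibitor-induced dimerization and adaptor recruitment without altering occupancy, supporting a requirement for dimerization in this response."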